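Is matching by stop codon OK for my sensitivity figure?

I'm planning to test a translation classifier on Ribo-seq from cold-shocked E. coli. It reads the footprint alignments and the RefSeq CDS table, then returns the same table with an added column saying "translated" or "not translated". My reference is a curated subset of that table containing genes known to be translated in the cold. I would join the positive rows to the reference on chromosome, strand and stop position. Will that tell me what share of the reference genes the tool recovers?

Best answer: Yes, that join will give you the right number.

Stop matching goes wrong when a program chooses its own ORF boundaries. For example, on bacterial Ribo-seq, default Ribo-TISH with the best call kept per start codon often returns short pieces from inside genes. An in-frame piece ends where its gene ends, so it gets counted even though most of the gene is missing. With that kind of output, you need the call and the gene to cover a substantial part of each other, conventionally 70%.

Your classifier hands back the annotated table with a label added. Every positive row therefore has the full coordinates of an annotated CDS, and your reference comes from the same table. A gene's positive row covers it completely, so demanding 1%, 70% or 90% mutual coverage of that pair would accept it every time.

Here is how to do the count:

1. Keep the output rows labeled "translated".

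2. Make a key from chromosome, strand and stop position for those rows and for the reference genes. Remember that the stop is at the lower-coordinate end for genes on the minus strand.

3. Count the reference genes whose key appears among the positive rows, taking each gene only once.

4. Divide that count by the total number of reference genes. This is your sensitivity, and the reference genes left unmatched are your false negatives.

In the methods, give the annotation release and explain that the tool labels annotated coding sequences without altering their coordinates. That tells a reader why a shared stop identifies a whole gene in your analysis. Go ahead with the join and report the resulting fraction.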